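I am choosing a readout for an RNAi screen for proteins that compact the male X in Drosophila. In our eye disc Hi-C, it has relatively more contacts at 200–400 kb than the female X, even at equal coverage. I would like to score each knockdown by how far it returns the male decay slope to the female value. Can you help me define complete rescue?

Calling the female slope complete rescue could make a fully effective knockdown look partial, or send you after a compaction factor that does not exist. Female X chromosomes pair, and no knockdown gives the male X a partner. A lone fibre is predicted to make relatively more distant contacts anyway, probably through increased flexibility.

Estimate an unpaired baseline before screening. Build a semiflexible polymer with female chromatin states at 10 kb per bead. Simulate aligned copies tethered at every active bead, 75% of Polycomb beads and half the others. Then rerun with the copies separated and untethered, since discarding inter-homolog contacts would miss the refolding. Pool a few hundred trajectories each, using a 160 nm contact cutoff, and fit log-log slopes over 50–375 kb.

Your provisional target is the measured female slope plus the simulated difference, unpaired minus paired. Proceed only if untreated males differ from that target by clearly more than replicate noise. Because this relies on one model, check that inactive X chromatin shows the predicted flattening in your own maps.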